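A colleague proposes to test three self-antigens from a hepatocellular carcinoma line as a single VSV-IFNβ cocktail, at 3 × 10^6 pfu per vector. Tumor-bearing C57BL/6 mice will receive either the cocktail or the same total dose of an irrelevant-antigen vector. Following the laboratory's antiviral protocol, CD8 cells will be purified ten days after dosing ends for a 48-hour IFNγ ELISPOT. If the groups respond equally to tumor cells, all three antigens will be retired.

The doses and control are sound, but the retirement rule could throw away an immunogenic antigen. The antiviral protocol assumes that responses are contracting after day 10, whereas an anti-tumor response can grow between days 10 and 30. At the cocktail's reduced dose per vector, it may not yet be detectable on the proposed date. This is established for one antigen, Lcn2, with the same vector and mouse strain against liver tumor cells.

The main revision is to assign both groups to a harvest about 30 days after dosing ends. Treatment should begin early enough for controls to reach it, and deaths should be reported, because a sample of survivors can overstate the response.

The plates should also carry unstimulated wells, unrelated tumor cells and candidate peptides. Compare the groups on net spots per million, which is the stimulated count minus the unstimulated count, multiplied by 10^6 and divided by CD8 cells plated.

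I recommend approval with the later harvest, and with no antigen retired until it has also tested negative by itself at 10^7 pfu.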